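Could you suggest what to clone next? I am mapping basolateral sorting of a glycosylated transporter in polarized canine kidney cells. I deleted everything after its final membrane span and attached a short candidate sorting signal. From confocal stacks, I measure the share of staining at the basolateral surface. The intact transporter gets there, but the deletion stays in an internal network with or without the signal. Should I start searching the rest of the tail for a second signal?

Look at the cut site first. Lysines or arginines just beyond a membrane span help hold its cytoplasmic end in place. Losing them can trap a protein in the endoplasmic reticulum (ER), where a good sorting signal appears useless. Long tail fragments would restore these residues along with everything else, obscuring the cause.

1. Find the first basic residue after the span. If you kept the basic flank, pursue other folding or export defects.
2. Otherwise, put that residue back into both deletion constructs, and run all four together. Delivery that needs both residue and signal points to a faulty junction.
3. Substitute a neutral residue to separate charge from spacing.
4. Use a small N-terminal tag, since a fluorescent protein at the cut could conceal retention.
5. Confirm ER exit by endoglycosidase H resistance, with PNGase F as the fully deglycosylated control.
6. Compare basolateral fractions with intact, untargeted and ER-resident proteins before claiming sorting.

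Support for this comes from a single receptor, so treat it as a cheap check whose rescue may be partial.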